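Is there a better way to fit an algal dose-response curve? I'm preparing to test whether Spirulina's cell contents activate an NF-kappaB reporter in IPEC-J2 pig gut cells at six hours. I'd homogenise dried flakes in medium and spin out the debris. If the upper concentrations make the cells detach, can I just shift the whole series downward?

Shifting downward is the usual response, but it can leave your entire curve below the active range. Wash Spirulina before breaking it and IPEC-J2 cells tolerate approximately ten to a thousand times as much extract in treatments of up to eight hours, although some toxicity remains.

The gain for your particular flakes needs measuring. Suspend 1 g in 10 mL of isotonic medium and divide it. Gently pellet and wash one half twice, keep the washes, and bring it back to volume. Bead-homogenise both at 4°C, verify breakage microscopically and collect the supernatants after 10 minutes at 200 × g.

Put both extracts, the washes and a medium control on one plate. Cover 1% to 0.0001% starting material in tenfold steps, look for rounded or floating cells at six hours, and narrow the interval.

If tolerance is identical, leave the wash out. If it improves, match the extracts by pigment, minus a medium blank, to rule out simply having less material. Provided the improvement holds and washed extract activates your reporter, quote both limits and start your curve at half the washed limit, checking cell health as you go.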